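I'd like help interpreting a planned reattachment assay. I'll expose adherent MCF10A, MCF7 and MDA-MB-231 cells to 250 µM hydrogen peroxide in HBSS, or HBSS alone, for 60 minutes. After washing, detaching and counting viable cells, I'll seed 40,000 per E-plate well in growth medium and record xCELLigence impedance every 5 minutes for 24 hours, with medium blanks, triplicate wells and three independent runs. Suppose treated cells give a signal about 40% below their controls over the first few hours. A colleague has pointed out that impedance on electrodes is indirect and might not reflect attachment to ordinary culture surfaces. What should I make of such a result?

If it holds across your three runs, take it as good evidence that peroxide pretreatment impairs early attachment and spreading. Your colleague is right that the measurement is indirect, but that is unlikely to change the conclusion.

Impedance rises as cells settle on the electrodes, spread and form close contacts that restrict current. In growth medium, the gold becomes coated with serum proteins such as vitronectin and fibronectin, as culture plastic does, and cells attach to that layer through the same integrins. Absolute attachment rates may differ between the surfaces, but treated and control cells meet the same one. For the electrodes to mislead you, peroxide would have to impair adhesion to protein-coated gold while sparing adhesion to protein-coated plastic, and there is no good reason to expect that.

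Your design also deals with the obvious alternatives. The peroxide is washed away before cells reach the electrodes, the controls share the HBSS exposure and detachment, and you seed equal numbers of viable cells. The first few hours are too short for differences in proliferation to account for a 40% gap.

Report the result as a roughly 40% lower attachment and spreading signal. It needn't mean 40% fewer attached cells, since cell index combines cell number, spread area and closeness of contact. Compare each line with its own control, because the three differ in size and morphology, and use a preselected early time point or the area under the early curve. Average the triplicate wells and treat the independent runs as your replicates.

The rest of the trace will show whether the effect is temporary. Curves that converge indicate delayed reattachment, while a gap that persists or widens suggests lasting injury, with growth arrest or death contributing at later times. You don't need to repeat the experiment on plastic to draw the early conclusion.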